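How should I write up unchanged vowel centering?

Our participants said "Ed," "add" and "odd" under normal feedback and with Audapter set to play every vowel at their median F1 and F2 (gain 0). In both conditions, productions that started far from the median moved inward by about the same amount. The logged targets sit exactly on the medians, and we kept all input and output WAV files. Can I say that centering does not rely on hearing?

That claim requires showing that heard deviation was negligible from early in the vowel, and your logs show only what Audapter was asked to do. Its formant estimates and filters are imperfect, and their errors matter when the deviations being cancelled are already small. Be prepared to find about half the deviation still present at gain 0.

You can find out from your WAV files.

1. Extract F1 and F2 from input and output with an independent offline tracker, such as Praat.
2. Average matching windows in both signals. Use 40–60% of the vowel and also 5–30%, since early feedback is what could drive correction.
3. Express each formant as c = 1200 × log2(F / baseline median), with offline medians specific to speaker, vowel and window.
4. Get each trial's distance, D = sqrt(c1² + c2²), then each speaker's R = mean heard D / mean produced D. This ratio is the manipulation you delivered.
5. Check that normal feedback, at gain 1, yields R near 1. View the tracks too, because offline errors and constant offsets can raise R under attenuation.
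6. Report R for everyone. Before calculating it, fix a rule for failed manipulations, such as R of 1 or more at gain 0, and disclose when you adopted it.

If substantial deviation survives, write that the measured reduction did not detectably change centering. Your speakers may have been correcting from what remained. The rough figure of one half rests on limited mid-vowel evidence, and its audibility is unknown, so use your own values.

Also plot produced distance in stages of about 15 trials, as block averages can hide gradual growth. Use 95% ellipse areas to distinguish wider spread from drift, bearing in mind that evidence for wider spread is weak. For a follow-up, pilot gain 0 first and choose the setting from R.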